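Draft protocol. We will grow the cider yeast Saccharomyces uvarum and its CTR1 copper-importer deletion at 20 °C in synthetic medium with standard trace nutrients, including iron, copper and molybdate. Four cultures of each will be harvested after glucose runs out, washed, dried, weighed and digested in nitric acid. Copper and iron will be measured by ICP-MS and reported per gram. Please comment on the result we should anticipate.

Comments. The mutant may yield less biomass, but reporting per gram already allows for that.

Both of your readouts, however, are quantities that the organism has reason to defend. A cell may keep an essential element near its usual level while struggling to obtain it, leaving only dispensable elements to vary. Your deletion threatens copper supply, and with it high-affinity iron uptake, which needs copper. If both totals look normal, you might wrongly conclude that neither process has suffered.

In S. cerevisiae, deleting CTR1 can double molybdenum or more, for unknown reasons, with no significant loss of copper. Support for that profile is narrow, and in rich medium or biofilms the deletion can lower copper. I suspect that your strain will gain Mo, with or without a fall in the two metals, but only a pilot in this species can tell. Please amend the draft as follows.

1. Confirm that your pellets contain enough Mo to quantify.
2. Pilot the deletion beside iron-limited and copper-limited parent cultures, keeping the same harvest and washes. Mo should rise in the limited cultures if the marker transfers.
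3. Measure Mo, K and Mn along with Fe and Cu, and follow up high Mo, low Fe or low Cu.
4. Treat high Mo, even with normal iron, first as possible iron deficiency from poor copper supply. Test whether added copper or iron returns it to normal.
5. Check the main alternative, mitochondrial dysfunction, especially if K and Mn are low, by plating on glycerol with and without those supplements.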